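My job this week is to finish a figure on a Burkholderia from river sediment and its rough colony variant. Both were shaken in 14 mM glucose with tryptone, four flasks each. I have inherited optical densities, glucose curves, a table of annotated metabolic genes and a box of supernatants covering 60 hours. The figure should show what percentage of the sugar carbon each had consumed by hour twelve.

Before plotting percentages, I need to know whether the missing glucose carbon actually left the broth. The gene table has no glucose dehydrogenase, but that cannot rule out oxidation. Burkholderia annotated this way can hold anywhere from around a third to most of the sugar outside as gluconate and consume it afterwards. The share depends on the variant and is not established across species or media, so both of mine need testing.

I'll measure glucose and gluconate in the blank medium and every tube, looking for 2-ketogluconate too and making sure glucose depletion is closely covered. Calling their sum S in mM, I get 6 × [S(0) − S(t)] mmol/L of carbon consumed, or 100 × [S(0) − S(t)]/S(0) percent. Suppose hour twelve has 1 mM glucose and 10 mM gluconate. I would report 21%, although 93% of the glucose had disappeared.

The figure will show each compound, the sum and growth, with variation among flasks. When checking whether biomass makes sense, I must count carbon from tryptone too.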